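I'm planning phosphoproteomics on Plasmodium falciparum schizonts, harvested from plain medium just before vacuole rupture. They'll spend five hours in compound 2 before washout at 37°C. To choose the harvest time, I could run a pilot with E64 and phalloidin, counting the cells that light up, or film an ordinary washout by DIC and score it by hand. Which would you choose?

The first pilot contains an active ingredient that your harvest lacks. Whatever is added to make a living process countable may also alter its speed. Microbiologists meet this when they add unlabelled metal to follow a tracer out of bacteria: too much can slow the tracer's exit, possibly by inhibiting the cells.

Here the addition is E64. A slow pilot would make you harvest late, and label material from burst cells as "before rupture".

Although used to stop host rupture, E64 can also hold back vacuole rupture and poration, roughly doubling their time from washout, and may conceal differences between lines. The reason is unknown, and results differ among labs.

So choose the DIC pilot, without E64. Film from within 4.5 minutes to about 30, scoring vacuole rupture as a sudden loss of contrast with more distinct, mobile merozoites. Harvest before your earliest events, bearing in mind that bursting starts around eight minutes. Score a separate E64 dish identically to check whether your parasites show the delay.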